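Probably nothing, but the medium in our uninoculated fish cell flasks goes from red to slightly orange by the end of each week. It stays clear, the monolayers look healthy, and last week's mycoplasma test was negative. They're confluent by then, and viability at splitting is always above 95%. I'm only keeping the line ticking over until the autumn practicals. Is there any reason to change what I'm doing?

No, carry on as you are. Phenol red turns from red towards orange as the pH falls slightly, and a confluent monolayer produces enough lactate and carbon dioxide to do that in a week. With clear medium, healthy cells, viability above 95% and a negative mycoplasma test, you're describing a normal culture, and your weekly split is coming at about the right time.

I'd only look into it if the pattern changed, for example if the medium went yellow within a day or two of feeding, turned cloudy, or the cells began rounding up and lifting.

If you haven't already got frozen stock, put a few vials down while the cells are this healthy, so that an incubator failure can't cost you the practicals. Then start expanding three or four weeks before the first class to have enough flasks ready.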